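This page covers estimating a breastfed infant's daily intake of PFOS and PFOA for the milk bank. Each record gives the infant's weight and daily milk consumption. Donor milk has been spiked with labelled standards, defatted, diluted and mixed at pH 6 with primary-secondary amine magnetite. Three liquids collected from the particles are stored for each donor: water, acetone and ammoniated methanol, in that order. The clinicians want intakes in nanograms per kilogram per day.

1. Base the estimate on the acetone fraction. Acetone elutes long-chain PFAS from these particles within 30 seconds. The basic fraction, which would be correct for a weak anion-exchange cartridge, probably contains only a remnant and could give false non-detects and reassuringly low intakes.
2. Verify this on spiked controls and blanks first, because the evidence is from one laboratory and the split is inferred. Measure every fraction, adding labelled standards after elution so that losses stay visible. Recovery is 100 × (found − unspiked) / added, allowing for the aliquot.
3. Evaporate the acetone almost to dryness under nitrogen, redissolve in 200 µL of methanol, and ship in polypropylene without PTFE liners to avoid contamination.
4. Obtain concentrations per gram of original milk, corrected against the labelled standards, since intake depends on the milk as consumed.
5. Calculate intake as concentration (ng/g) × milk consumed (g/day) / body weight (kg).
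6. Withhold any estimate based on a non-detect in the basic fraction until the acetone or fresh milk is analysed, because it does not establish low exposure.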